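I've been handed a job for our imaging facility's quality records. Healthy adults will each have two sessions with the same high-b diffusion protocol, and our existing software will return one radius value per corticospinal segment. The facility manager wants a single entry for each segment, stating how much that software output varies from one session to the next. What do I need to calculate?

If I were interpreting these values as axon size, I would need both spherical-mean and spherical-variance radii, because they disagree in this tract despite each repeating well. But the manager wants only the precision of one output. Repeating that output answers the question, whatever tissue contributes to it.

I'll match segments across sessions and take each person's difference d. For n people, the within-subject standard deviation is √(Σd²/2n). I'll divide that by the segment's overall mean and enter the percentage as its scan-rescan coefficient of variation.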